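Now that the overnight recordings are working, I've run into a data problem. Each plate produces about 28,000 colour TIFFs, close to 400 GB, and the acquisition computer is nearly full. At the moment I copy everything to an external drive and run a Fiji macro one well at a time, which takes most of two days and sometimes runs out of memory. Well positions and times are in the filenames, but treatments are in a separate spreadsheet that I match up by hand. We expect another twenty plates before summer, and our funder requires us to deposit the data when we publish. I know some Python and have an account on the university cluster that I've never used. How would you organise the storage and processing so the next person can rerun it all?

I'd keep the raw data on university research storage and process it on the cluster, one job per well. Ask research computing now for about 12 TB, backed up, since twenty plates alone need 8 TB.

1. Transfer each plate automatically with Globus or rclone, verify checksums and make it read-only. Clear the acquisition computer once two copies exist.
2. Give each plate a folder containing raw images, acquisition settings and a CSV of wells and treatments. Join this to the parsed filenames with pandas, stopping on any mismatch.
3. Run your existing macro in headless Fiji as a job array, loading one frame at a time to limit memory. Check one well against your old results first, and port to scikit-image only if plugins won't run headless.
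4. Keep code, parameters, software versions and a README in Git, and have a colleague rerun one plate. Snakemake is worth adding if the steps multiply.
5. Contact the BioImage Archive early, as it takes large datasets free, and use its REMBI metadata guidelines now. Archive the code on Zenodo.

Cluster scratch space is usually purged, so copy results back. Also check whether you need colour: for plain phase contrast, saving greyscale cuts the size by two thirds, and lossless compression saves more.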